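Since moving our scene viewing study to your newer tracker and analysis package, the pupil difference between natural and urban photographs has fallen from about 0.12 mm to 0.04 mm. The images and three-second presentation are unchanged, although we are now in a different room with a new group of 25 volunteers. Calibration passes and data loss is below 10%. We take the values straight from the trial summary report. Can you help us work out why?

My best bet is that the new summary report calculates something different from your old one. A mean over the whole trial, including fixation and blank periods, could easily dilute 0.12 mm to 0.04 mm, as could replacing a late window or peak with a full three-second average. Check the interval, statistic and baseline, and confirm that blinks are excluded rather than counted as zeros.

The quickest test is to export the samples and plot both conditions and their difference against image onset. Apply your old processing or, failing that, interpolate blinks, subtract a 200 ms prestimulus baseline and average from 1 to 3 seconds. If the effect returns, change the report settings to match. Any onset constriction should begin about 200 to 300 ms after the image appears. If it is far from that, correct the event marker.

If the whole trace is scaled down, check the units. Trackers variously report diameter or area, often in arbitrary units, and gaze calibration does not validate pupil size. Record artificial pupils of about 3, 5 and 7 mm at the usual eye position and correct the conversion, taking the square root first if the output is area.

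Next I would suspect the lighting, especially if resting pupil size has changed. A brighter room or dimmer screen can shrink responses to the same photographs, particularly if the categories differ in luminance. Measure screen luminance and light at the eye, match the old conditions, and allow five minutes for adaptation.

Finally, the new volunteers may simply show a smaller effect, or the original estimate may have been high. Calculate a confidence interval for the difference between studies before treating the drop as real.

If it remains unexplained, run five or six people on both trackers in the same room, if you still have the old one, and process everything identically. Agreement would point towards the room or the sample.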